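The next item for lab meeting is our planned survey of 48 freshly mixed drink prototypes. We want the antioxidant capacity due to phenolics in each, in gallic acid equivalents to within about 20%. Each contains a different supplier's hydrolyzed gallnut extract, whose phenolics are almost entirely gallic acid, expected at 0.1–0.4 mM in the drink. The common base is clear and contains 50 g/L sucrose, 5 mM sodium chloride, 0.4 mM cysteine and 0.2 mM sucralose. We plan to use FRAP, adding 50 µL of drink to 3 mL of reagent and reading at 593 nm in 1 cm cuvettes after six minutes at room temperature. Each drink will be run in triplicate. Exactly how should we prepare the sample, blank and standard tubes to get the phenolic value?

What besides gallic acid could give me color? Sucrose, sucralose and this little chloride are effectively inert in FRAP, and the base is clear. Cysteine does reduce ferric iron, although slowly at pH 3.6, and it is at least as concentrated as the gallic acid.

Can I just subtract a base blank and use standards in water? That works only if the two signals add. Once iron oxidizes gallic acid, cysteine can reduce the resulting radical or quinone, or add to the quinone, regenerating a phenol that reduces more iron. Cysteine could therefore contribute much more in a drink than in the blank, and I would risk overestimating phenolics by more than 20%.

Must I remove the thiol, then? Alkylation would add a step needing its own validation. Because every drink has the same cysteine concentration and essentially one phenolic, gallic acid standards made in the base should reproduce the interaction. Fresh mixing leaves little time for cysteine levels to diverge. The enhancement may vary with gallic acid concentration, so I need a full curve.

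Will the reagent run short? The highest expected gallic acid concentration in the cuvette is 400 µM × 50/3050 = 6.6 µM, far below the iron and TPTZ concentrations.

What goes in the tubes? I would put 3 mL of FRAP reagent in each. Samples receive 50 µL of undiluted drink. Blanks receive 50 µL of complete base, including 0.4 mM cysteine but no extract. Standards receive 50 µL of that same base containing 0.05, 0.1, 0.2, 0.3, 0.4 or 0.5 mM gallic acid. I would read triplicates at exactly six minutes, subtract the blank from both samples and standards, and interpolate without forcing a straight line.

How sure am I? I am fairly confident this will meet 20%. My one precaution is to mix standards and drinks at the same time from one fresh batch of base, because cysteine oxidizes on standing.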